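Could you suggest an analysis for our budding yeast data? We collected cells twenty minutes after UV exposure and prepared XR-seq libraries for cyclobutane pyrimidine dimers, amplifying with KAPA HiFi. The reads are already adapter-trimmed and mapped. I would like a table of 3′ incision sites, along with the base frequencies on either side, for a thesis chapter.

Screen the ends before tabulating them. Fragments that missed 3′ ligation can amplify through mispriming on adapter-like insert bases. These get trimmed off, so reads end too near the lesion, beside a spurious motif.

1. Fetch three reference bases past each 3′ end, respecting strand.
2. Calculate, by read length, the proportion matching your adapter's first three bases.
3. Compare that with chance, the three background base frequencies multiplied together.
4. If there is an excess, typically strongest in short reads, drop every matching read, whatever its length, and every matching background site.
5. Count incisions and flanking bases from what remains.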